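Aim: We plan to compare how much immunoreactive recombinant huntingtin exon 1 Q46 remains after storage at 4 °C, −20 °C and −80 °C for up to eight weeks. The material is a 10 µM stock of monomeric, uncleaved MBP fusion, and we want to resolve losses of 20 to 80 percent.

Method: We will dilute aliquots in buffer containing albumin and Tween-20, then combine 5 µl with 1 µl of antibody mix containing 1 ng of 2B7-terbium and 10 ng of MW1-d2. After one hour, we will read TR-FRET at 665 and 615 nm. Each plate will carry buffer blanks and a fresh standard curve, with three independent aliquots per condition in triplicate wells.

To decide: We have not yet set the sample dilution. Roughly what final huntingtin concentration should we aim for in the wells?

Our antibody amounts set the useful range. Taking an IgG as 150 kDa, 1 ng of 2B7-terbium in 6 µl is about 1.1 nM, and 10 ng of MW1-d2 is about 11 nM. Signal requires both on the same huntingtin molecule, so we expect the response to flatten as huntingtin approaches the roughly 2 nM of donor binding sites. Well above that, the antibodies will increasingly occupy separate molecules and the signal will fall. On the plateau we could lose most of the protein and see little change, and beyond it a loss could look like a gain.

After storage, a tube may hold intact monomer alongside aggregates, clipped protein and material stuck to the wall. We expect to detect mainly the soluble molecules that retain both epitopes, because MW1 binds poorly once the polyglutamine is buried in an aggregate. That would matter if we were claiming to measure total protein, but we are asking how much remains immunoreactive, so those losses belong in the result. Small oligomers might give a different signal per molecule, although the attached MBP should limit their formation. Adsorption during dilution is also unlikely to dominate, since our buffer contains albumin and Tween-20.

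The lower limit comes from our largest expected loss. If we begin at 0.3 nM, an 80 percent loss leaves 60 pM, which we would expect a terbium assay to distinguish from the blank. Beginning at a few tens of picomolar would risk losing the worst samples in the noise. We are fairly confident about the upper limit, which follows from the antibody amounts, and less sure about the lower one, which depends on affinity and our reader.

We should therefore aim for about 0.3 nM in the final 6 µl. That means 0.36 nM in the 5 µl we add, or roughly a 28,000-fold dilution of the stock, made serially and identically for every condition. Before storage begins, we should run one dilution series of fresh protein from about 0.01 to 10 nM to confirm that 0.06 to 0.3 nM lies on the rising, nearly linear part of the curve and clear of the blank.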